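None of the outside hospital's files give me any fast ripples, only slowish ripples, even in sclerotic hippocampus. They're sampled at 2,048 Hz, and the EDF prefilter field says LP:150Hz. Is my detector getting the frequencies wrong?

Your detector is probably fine. LP:150Hz means the data were low-pass filtered at 150 Hz, which weakens faster ripples and largely removes fast ripples (250 to 500 Hz), despite the sampling rate.

Headers can be wrong, so compare a channel's power spectrum with one of your own recordings. A roll-off from around 150 Hz confirms the filter. If there is none, check that your detector reads the rate as 2,048 Hz and finds injected 350 Hz bursts.

Ask the hospital for one test file re-exported with filters off, since the originals may be wideband. If the filter was applied at acquisition, you can't reliably recover fast ripples. Report them as not assessable, and filter your own data to match before comparing ripple rates.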